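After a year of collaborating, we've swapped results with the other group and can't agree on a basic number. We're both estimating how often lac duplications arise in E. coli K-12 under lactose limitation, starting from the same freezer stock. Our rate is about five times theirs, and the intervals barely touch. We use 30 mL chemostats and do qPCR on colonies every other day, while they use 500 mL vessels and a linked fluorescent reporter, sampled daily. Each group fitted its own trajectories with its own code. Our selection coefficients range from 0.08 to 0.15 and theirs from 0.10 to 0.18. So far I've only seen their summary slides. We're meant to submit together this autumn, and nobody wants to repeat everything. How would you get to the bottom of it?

I'd swap raw data and code, and run both datasets through both pipelines. My first bet is a modelling difference. Formation rate and selection trade off in these fits, so your higher rate and slightly lower s could describe quite similar curves. Overlay the trajectories and joint parameter estimates to see.

If the gap follows the code, compare starting duplication frequency, duplication loss, priors, population size and units. Assuming no initial duplications inflates the rate if some were present, while defining generations as doublings versus volume changes gives a factor of 1.44. Also check whether you use Wright–Fisher while they model the chemostat explicitly. With s near 0.1, Wright–Fisher can fit well yet overestimate the rate severalfold, because the rate absorbs timing errors from its simplified growth. The size is uncertain for your cultures, so run both pipelines on explicit chemostat simulations of each setup with a known rate. Testing a model on its own simulations hides this bias.

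If it follows the data, suspect the assays. Noisy qPCR can call single copies duplicated, and a strict fluorescence gate can miss two-copy cells, both of which fit your discrepancy. Score about ten of their frozen samples blind by both methods, covering the early rise and including known one-copy and two-copy controls. Minimise regrowth, because duplications collapse readily.

Vessel size comes last, since both populations should have a plentiful supply of duplications. Only if code and assays agree would I run their reporter strain in three of your vessels, matching their medium and dilution rate.

Agree on these tests beforehand. If a gap survives, publish both estimates from one shared chemostat model, with the cross-checks.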